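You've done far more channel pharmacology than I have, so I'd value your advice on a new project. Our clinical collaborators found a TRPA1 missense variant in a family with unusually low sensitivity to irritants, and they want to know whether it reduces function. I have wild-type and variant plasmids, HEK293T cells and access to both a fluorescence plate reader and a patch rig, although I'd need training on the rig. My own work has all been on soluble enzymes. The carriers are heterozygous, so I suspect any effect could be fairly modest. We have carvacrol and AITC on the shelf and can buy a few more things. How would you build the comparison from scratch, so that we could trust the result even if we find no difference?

I'd start with calcium concentration-response curves on the plate reader, then confirm by patching, since calcium signals saturate and can hide modest losses.

- Sequence both plasmids and use two independent preps of each. Compare wild type, variant, a 1:1 mix to mimic carriers, and empty vector, keeping total DNA constant. Include half-dose wild type to show that you can detect a partial loss and to help identify dominant-negative effects.
- Load Fluo-4 about 24 hours after transfection, using modest DNA amounts because overexpression masks defects.
- Test roughly 0.1 to 300 µM AITC and 1 to 500 µM carvacrol, one concentration per well. AITC acts covalently and carvacrol doesn't, so a selective loss hints at mechanism. Dilute both fresh, as they are volatile.
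- Buy ionomycin for normalisation and A-967079 to confirm specificity at 1 µM.
- Measure total and surface protein by biotinylation to separate trafficking from gating.

Run all groups on each plate, with triplicate wells and about six independent transfections, treating transfection as your n. Compare log EC50 and maximum response. Decide beforehand what loss would matter, perhaps 25%, and claim equivalence only if the confidence interval excludes it.

For patching, compare whole-cell current density blind, in calcium-free solution to limit desensitisation. If transfection scatter dominates, switch to inducible single-site stable lines.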